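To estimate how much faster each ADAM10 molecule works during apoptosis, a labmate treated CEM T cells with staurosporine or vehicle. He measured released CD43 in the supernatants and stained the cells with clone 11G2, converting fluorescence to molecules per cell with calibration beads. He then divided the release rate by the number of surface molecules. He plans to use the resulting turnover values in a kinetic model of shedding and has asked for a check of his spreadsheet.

The weak point is the denominator. On apoptotic T cells, 11G2 staining can approach background just as ADAM10-dependent shedding climbs, probably because externalized phosphatidylserine holds the epitope against the membrane. Beads count bound antibody and miss any enzyme that it cannot reach. Dividing by that count could greatly inflate turnover: if only a tenth of the enzyme were detected, the estimate would be ten times too high.

He should rebuild the calculation as follows.

1. Establish surface abundance independently. Sort intact cells by annexin V binding and verify caspase status in aliquots. Treat equal numbers with membrane-impermeant biotin on ice, quench, lyse and collect with streptavidin. Blot for mature ADAM10 under denaturing conditions, including no-biotin and cytosolic-protein controls.
2. Validate an antibody to a different extracellular epitope against that blot and knockout cells, because it too could be obstructed.
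3. Stain chilled, unfixed samples with each antibody in parallel, adding fixable viability dye and annexin V in buffer with calcium. Leave annexin V out of one tube to reveal interference. Then fix, permeabilize and stain active caspase-3.
4. Exclude dye-positive cells and compute R = (apoptotic signal − apoptotic background) / (live signal − live background) for both antibodies. A much smaller 11G2 ratio points to masking, while comparable drops point to real loss.
5. Measure CD43 release with and without GI254023X. Divide the inhibitor-sensitive release per cell by the validated abundance, weighted for each culture's proportions of live and apoptotic cells. This gives relative activity per unit of surface enzyme.

If the model needs an enzyme-removal term, he can test cleavage with 10 µM GM6001, present from 40 minutes before induction, and internalization by imaging tagged ADAM10.

Masking remains an inference, and constant abundance has not been demonstrated, so he cannot simply substitute the vehicle count. With 11G2 alone, turnover is undetermined.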